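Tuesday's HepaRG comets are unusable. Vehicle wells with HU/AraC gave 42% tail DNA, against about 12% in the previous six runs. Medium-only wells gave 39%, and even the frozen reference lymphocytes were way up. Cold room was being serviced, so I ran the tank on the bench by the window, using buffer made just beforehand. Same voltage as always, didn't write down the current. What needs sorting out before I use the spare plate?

Sort out buffer temperature first. The high reference lymphocytes point to slide processing, and freshly dissolved NaOH plus a warm bench would increase migration. Daylight damage comes next, then a buffer mixing error.

1. Remake the buffer (normally 300 mM NaOH, 1 mM EDTA) and chill it overnight.
2. Unwind and run in the cold room or with the tank packed in ice, staying below 10°C.
3. Keep slides away from the window and cover the tank.
4. Use your usual voltage, times and buffer depth, recording current and temperature at both ends of the run. Unusual current with cold buffer suggests the wrong depth or concentration.

Run reference lymphocytes alone first, and use the spare plate once they are back in range. If they stay high, try fresh lysis solution and another aliquot.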